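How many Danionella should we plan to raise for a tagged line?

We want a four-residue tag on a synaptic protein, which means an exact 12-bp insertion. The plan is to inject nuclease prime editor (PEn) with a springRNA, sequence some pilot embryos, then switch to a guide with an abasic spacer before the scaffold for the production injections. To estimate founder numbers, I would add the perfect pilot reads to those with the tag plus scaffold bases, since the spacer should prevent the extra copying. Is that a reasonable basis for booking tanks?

That sum risks leaving you well short of founders. In zebrafish embryos, the spacer does reduce scaffold insertions, but exact insertions do not detectably rise to replace them. Count only the reads that are already perfect.

The larger gain is likely to come from changing the guide. A pegRNA with a short homology arm gives several times more exact insertions than a springRNA in zebrafish, and its advantage holds at 12 bp. Danionella is a close relative, but I would want to see that ranking in your own fish before committing tanks to it.

1. Design a pegRNA with a primer-binding site of 10–13 nt, the tag, and an arm of 13–14 nt matching the sequence beyond the cut. Those lengths work, even if others might do better. Going to an arm of around 35 nt with a slightly longer binding site can reduce yield.
2. Start with PEn as ribonucleoprotein, which is my best bet for an insert of this size. Do not borrow expectations from single-codon edits, because yield can drop steeply between 3 and 12 bp even with an arm.
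3. Inject the pegRNA and a matched springRNA side by side. Include the spacer guide if you are still tempted by it.
4. Sequence amplicons from about ten embryos per group, keeping each embryo separate.
5. Divide reads with the exact tag and both junctions intact by all reads. Avoid scoring against edited reads alone, as that figure can double just because faulty edits have gone.
6. Raise fish injected with the best guide, outcross them and genotype the offspring. Editing in embryos is not a transmission rate, and even a low-yield springRNA can produce founders.

Book space for one initial cohort made with the winner of step 5, and size any further cohorts from the transmission you measure in its crosses.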